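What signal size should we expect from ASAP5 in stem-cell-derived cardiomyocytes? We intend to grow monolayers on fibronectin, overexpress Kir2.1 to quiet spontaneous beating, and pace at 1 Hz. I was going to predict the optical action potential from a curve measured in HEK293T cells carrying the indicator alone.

You would be carrying a calibration into a membrane deliberately loaded with another protein. Such transfers can fail because the newcomer may modify the probe as well as the voltage.

In clamped HEK293T cells, Kir2.1 trims ASAP5's full response by roughly 15% and shifts the midpoint positive. Suppression doesn't depend on conduction and probably reflects physical contact. I suspect a compressed, shifted curve in your myocytes too, which you could misread as an altered action potential. Its size there is unknown, as is any effect of native Kir2.1.

Measure the curve in your own myocytes, clamping isolated cells from −120 to +80 mV with and without added channel. If responses shrink, use nonconducting Kir2.1-V302M to distinguish interference from clamp error. Base your prediction on cells whose Kir2.1 expression matches the monolayers.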